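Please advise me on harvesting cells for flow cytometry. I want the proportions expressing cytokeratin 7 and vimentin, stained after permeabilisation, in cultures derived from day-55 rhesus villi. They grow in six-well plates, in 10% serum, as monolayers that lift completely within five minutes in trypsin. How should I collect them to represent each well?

People often fear that trypsin will strip their antigens, but both of yours are inside the cell.

A harvest based on detachment can, however, distort proportions if one cell type holds on longer. Monocytes become scarce in blood cultures labelled with an imaging emulsion, possibly because they remain on the flask. Intact early rhesus villi pose such a problem, since three mild digests leave behind the best trophoblasts, which emerge in rounds 4–8.

The distortion needs a population that stays put, and your monolayers come off entirely. Further digests would have nothing to collect. Rinse, trypsinise once for five minutes, quench with serum-containing medium, and take the whole suspension forward for fixation and staining.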